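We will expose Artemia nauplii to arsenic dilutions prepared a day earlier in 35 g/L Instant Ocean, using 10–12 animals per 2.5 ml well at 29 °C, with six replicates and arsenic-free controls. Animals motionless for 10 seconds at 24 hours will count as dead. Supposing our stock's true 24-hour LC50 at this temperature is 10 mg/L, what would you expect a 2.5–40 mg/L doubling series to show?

With warm brine in small wells, the oxygen budget is worth working out. At 29 °C and this salinity, saturation is about 6 mg/L, so each well starts with roughly 15 μg. At a rough 0.02–0.04 μg per nauplius per hour, twelve animals use 6–12 μg in a day. That would be a substantial drawdown in a sealed, full vessel, but your wells have an air surface. For about 2 cm² of surface and a little over 1 cm of depth, diffusion alone can supply up to roughly 0.8 μg per hour, against a demand of 0.25–0.5, and swimming adds mixing. Nauplii also tolerate fairly low oxygen, so suffocation is unlikely under an ordinary loose lid. Your controls would reveal it if it occurred.

The other question is whether the dose holds steady. Even the lowest concentration provides about 6 μg of arsenic per well, while the animals together have only a few tens of micrograms of dry mass, so uptake will remove very little. Arsenic should stay dissolved at these levels, and if your stock is arsenite, oxidation in clean artificial seawater should be slow over two days. Evaporation from a covered plate might concentrate it by a few percent, which is small beside twofold dose steps.

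You should therefore see an ordinary rising mortality curve that crosses 50% near 10 mg/L. The exact percentages depend on the slope, but rough expectations are 0–10% dead at 2.5 mg/L, 10–25% at 5, about half at 10, 75–90% at 20 and nearly all at 40, with control mortality below about 10%. With 60–72 animals per concentration and two doses on either side of the midpoint, the series brackets the LC50 well, and your fitted value should land at roughly 8–12 mg/L.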